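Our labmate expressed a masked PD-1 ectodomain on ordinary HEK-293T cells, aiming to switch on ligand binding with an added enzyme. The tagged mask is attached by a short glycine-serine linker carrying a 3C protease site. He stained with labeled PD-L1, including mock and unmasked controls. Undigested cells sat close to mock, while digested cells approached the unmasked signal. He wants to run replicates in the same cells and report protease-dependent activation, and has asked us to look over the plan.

His plan is sound. The host becomes a concern when a mask is held on by a linker that matrix metalloproteinases readily cut. HEK-293T produces MMP-2, -11, -15, -16 and -17, and can switch such proteins almost fully on during expression. Marimastat tends to suppress this only partly, so complete masking can call for deleting all five genes. That behavior is not consistent across laboratories and needs checking for each construct.

Here, however, the cleavage site is for 3C, a protease these cells do not have. His low undigested signal agrees with an intact linker. He needs neither edited cells nor an inhibitor, and can proceed normally.

1. Grow the same HEK-293T stock to about 70% confluence, and set up masked, unmasked and mock transfections.

2. Move the cultures into Opti-MEM after 24 hours, then harvest 48 hours after transfection.

3. Divide each sample in two. Give one half 3C protease and the other buffer alone, keeping time and temperature equal.

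4. Wash and stain with PD-L1. Measure surface expression through an epitope that remains accessible with or without the mask, and normalize binding to it.

5. Subtract mock from the undigested signal, then divide by unmasked minus mock to obtain the leak. Repeat the calculation with the digested signal to obtain the recovery. Values near zero and one, respectively, indicate a working switch.

6. Confirm cleavage on a routine western blot. The protein should run at full length before treatment, then shift downward and lose the mask's tag afterward.

7. Repeat with independent transfections and report both fractions with their spread.

If the replicates agree with his first run, he can conclude that the mask blocks PD-L1 binding and that the added protease relieves the block.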